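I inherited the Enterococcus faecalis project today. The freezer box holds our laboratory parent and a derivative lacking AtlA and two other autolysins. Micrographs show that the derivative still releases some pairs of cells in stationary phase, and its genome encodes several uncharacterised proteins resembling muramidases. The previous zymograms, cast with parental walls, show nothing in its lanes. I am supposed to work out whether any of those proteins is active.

Repeating those gels would tell me little. An enzyme could nick the parental network without freeing enough material to show. My priority is a wall that falls apart more readily, in our own background, because an unrelated strain's walls might be a worse substrate.

I therefore need our parent with ponA, pbpF and pbpZ deleted, removing its class A penicillin-binding proteins. If the construct is untested, I will check that its muropeptides contain more monomers relative to oligomers.

Although my enzyme may act late, I will harvest substrate cells at an OD600 of about 0.3, since unstripped exponential-phase walls tend to be digested faster. I will wash and autoclave them, strip half with trichloroacetic acid, and wash again. I cannot predict whether removing the polymers will help or eliminate activity, so each half gets a separate gel at about 0.2% weight/volume. Parental cells get exactly the same treatments. That control matters because the approach rests on one enzyme, and cross-linking is only the probable explanation.

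On all four gels I will load extracts and about 20 µL of overnight supernatant from the parent and the autolysin mutant. Renaturation will be for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, or about 36 hours if I want to compare intensities. Then I will stain with 1% methylene blue in 0.01% potassium hydroxide.

If a band appears, I will send the matching slice of an ordinary gel for mass spectrometry. The top hit could be a bystander, so each candidate needs a deletion that removes the band and complementation that restores it. Last, I will try the purified protein on our strain's native and stripped walls in solution. If no band appears, I still cannot exclude an enzyme that refolds badly or needs a partner.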